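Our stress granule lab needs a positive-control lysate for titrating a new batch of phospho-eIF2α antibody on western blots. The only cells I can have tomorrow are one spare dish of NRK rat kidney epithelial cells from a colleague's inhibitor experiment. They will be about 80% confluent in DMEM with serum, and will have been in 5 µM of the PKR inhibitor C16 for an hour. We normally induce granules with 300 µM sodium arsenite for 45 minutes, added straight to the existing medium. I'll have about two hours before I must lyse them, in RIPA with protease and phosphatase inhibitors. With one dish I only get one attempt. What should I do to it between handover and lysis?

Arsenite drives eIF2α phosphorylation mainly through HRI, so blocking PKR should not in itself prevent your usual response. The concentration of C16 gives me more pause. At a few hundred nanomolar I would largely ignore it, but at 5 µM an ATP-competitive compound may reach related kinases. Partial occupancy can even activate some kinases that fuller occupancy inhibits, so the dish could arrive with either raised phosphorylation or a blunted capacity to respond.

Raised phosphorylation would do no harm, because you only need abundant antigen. That leaves only whether the response to arsenite is really blunted under your conditions. General principles cannot give the selectivity of this compound inside a cell, so this part rests on what has been measured with this treatment, and that evidence is limited. In NRK cells, arsenite ordinarily raises phospho-eIF2α just as well with 5 µM C16 present as without it. What tends to fail is granule assembly, through an effect downstream of or parallel to that phosphorylation.

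This would make the dish a poor choice for imaging granules, but your antibody will meet denatured eIF2α on a membrane, and the site it recognizes is conserved in rat. There is accordingly no reason to alter a dose and timing that already work for you.

When you receive the dish, add sodium arsenite straight to its medium at 300 µM and incubate at 37 °C for 45 minutes. Rinse briefly with ice-cold PBS and lyse at once on ice in your supplemented RIPA. The most concentrated antibody dilution in your titration will serve as the check, where you should see a distinct band at about 38 kDa. I am quite confident that the lysate will do the job.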